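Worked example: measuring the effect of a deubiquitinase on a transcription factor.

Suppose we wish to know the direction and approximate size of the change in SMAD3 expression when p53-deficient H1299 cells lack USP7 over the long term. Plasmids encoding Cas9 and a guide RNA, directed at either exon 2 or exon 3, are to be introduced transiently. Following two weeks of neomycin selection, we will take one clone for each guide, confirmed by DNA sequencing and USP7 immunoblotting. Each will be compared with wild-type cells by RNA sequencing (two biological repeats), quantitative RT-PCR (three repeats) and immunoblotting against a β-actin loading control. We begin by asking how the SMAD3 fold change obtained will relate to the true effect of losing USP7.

The measurement begins with the edited locus. An early frameshift can leave a shortened, active protein through exon skipping or downstream initiation, which would shrink the apparent effect. Here, however, two different exons are targeted and both clones are checked by sequencing and immunoblotting, so substantial hidden USP7 activity in both is unlikely.

The cells then pass through selection and cloning, which leave most of the parental population behind. Two weeks in neomycin may favour plasmid integrants, and a surviving clone may carry an off-target cut or an unusual SMAD3 baseline. Different guides are very unlikely to share off-target sites, though, and neomycin resistance has no evident route to SMAD3 regulation. Clonal variation might contribute, roughly, some tens of percent. That could blur a small effect, but a false severalfold change would require two independent clones to deviate strongly in the same direction. The absence of p53 also removes a major pressure for rare escapers, since USP7 loss cannot trigger p53-dependent arrest.

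Finally, SMAD3 RNA and protein are extracted and normalised. Whole-cell lysis recovers both nuclear and cytoplasmic SMAD3, so relocation will not masquerade as loss, and routine extraction losses should be similar across lines. A shifting reference gene could bias PCR or blotting, but sequencing is normalised across thousands of genes and would expose a sizeable discrepancy.

The measured fold change should therefore give the correct direction and approximate size of the long-term effect of USP7 loss in H1299 cells, with the gap between the clones indicating how precisely to quote it. This includes indirect effects and does not by itself show that USP7 deubiquitinates SMAD3.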